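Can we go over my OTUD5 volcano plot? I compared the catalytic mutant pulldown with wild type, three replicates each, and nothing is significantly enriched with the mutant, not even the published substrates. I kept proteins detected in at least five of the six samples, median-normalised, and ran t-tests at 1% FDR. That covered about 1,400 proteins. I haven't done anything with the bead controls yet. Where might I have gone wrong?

My best bet is the five-of-six filter. A substrate trapped in all three mutant samples but undetected in wild type has only three values, so you would have discarded your best hits before testing.

Search the unfiltered table for the published substrates. If they appear only with the mutant, it's the filter. If they're enriched but not significant, it's the statistics. If they're flat, absent or higher with wild type, look at normalisation and then the experiment.

1. Refilter to keep proteins seen in at least two of three replicates in either group. Impute low values where a protein is missing from a whole condition (the Perseus defaults are a downshift of 1.8 and a width of 0.3). Also list the mutant-only and wild-type-only proteins separately, since their p-values depend on imputation.
2. Use limma on log2 intensities at 5% FDR, with about a twofold cutoff. Ordinary t-tests on triplicates have little power at 1%. Check a PCA plot too, as one bad replicate can erase significance.
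3. Bring in the bead controls now. Compare each bait with beads before median normalisation across groups, since controls contain less protein, and focus on proteins enriched with either bait. Much of your 1,400 is probably background.
4. Compare OTUD5 intensity between samples. Median normalisation mostly aligns that background, so if less mutant was recovered, scale the specific interactors to bait.

If known substrates bind both baits equally above beads, your mutant may simply not trap, and those shared interactors remain candidates. So do wild-type-only binders: changing the cysteine to alanine increases ubiquitin affinity in some DUBs, so free ubiquitin may plug the active site and keep substrates out. That may not apply to OTUD5, so blot both pulldowns for ubiquitin, keeping 8 to 17 kDa on the gel. Strong mutant-only mono- or diubiquitin suggests plugging, in which case use wild type versus beads for discovery, while a high smear fits trapping. If yours is cysteine to serine, alanine is worth trying with the same check.

If substrates are absent altogether, repeat with short washes at 150 mM salt and include phosphatase inhibitors, because OTUD5 needs Ser177 phosphorylation to engage ubiquitin productively. The fallback is diGly profiling after OTUD5 depletion, which doesn't require stable binding.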